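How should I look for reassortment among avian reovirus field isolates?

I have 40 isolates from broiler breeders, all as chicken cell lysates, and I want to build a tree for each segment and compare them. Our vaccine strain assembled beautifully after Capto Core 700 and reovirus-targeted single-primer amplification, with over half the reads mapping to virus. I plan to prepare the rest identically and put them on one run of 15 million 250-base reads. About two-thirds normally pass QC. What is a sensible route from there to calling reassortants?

Change the preparation first, because your trees need all ten segments from each isolate, and this plan is unlikely to deliver them.

Your vaccine strain is a poor guide. Culture-adapted virus can sequence well with that protocol while field isolates come out around 1–5% viral. Large host nucleic acids probably escape the resin, whose cutoff is about 700 kDa, and the amplification does not discriminate well enough. Your 375,000 reads per isolate would give only about 50× mean depth at 2% viral, with weak segments liable to drop out. You could then miss the very segment that was exchanged.

Here is what I would do.

1. Keep the resin, using two rounds, and extract RNA from the unbound portion.
2. Add host rRNA depletion ahead of cDNA synthesis. Bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, treat with RNase H, clear the probes with DNase I, and do a bead cleanup. This matters most, and it usually gets you past 50% viral reads.
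3. Continue with cDNA, your single-primer amplification and library preparation.
4. Budget for 200× using reads = 200 × 23,500 / (250 × 2/3 × viral fraction). Assume 10% for isolates you have not characterized. That means about 280,000 each, or 11 million altogether, which fits with some slack. Undepleted at 2%, you would need about 56 million.
5. Run a few field isolates first and map them against chicken and virus. The supporting evidence is thin and samples differ a lot, so trust your own fractions.
6. Filter out host reads and assemble de novo. Confirm ten segments, about 23.5 kb in total, with roughly 30× or better on each. Do not rely on the mean.
7. Set aside oversized assemblies containing divergent, well-covered copies of a segment. Mixed strains can imitate reassortment and may need plaque purification or deeper sequencing.

Then align each segment, build the ten trees, and look for isolates whose placement changes with strong branch support.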